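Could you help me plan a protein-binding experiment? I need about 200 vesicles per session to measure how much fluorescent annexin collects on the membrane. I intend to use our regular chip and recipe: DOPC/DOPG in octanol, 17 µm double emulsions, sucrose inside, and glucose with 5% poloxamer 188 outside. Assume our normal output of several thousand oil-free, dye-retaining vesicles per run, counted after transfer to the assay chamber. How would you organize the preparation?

Keep your present recipe, including the 5% poloxamer. That level can rupture glycerol-free double emulsions as the octanol withdraws, and the loss can be missed when people judge success by oil detachment. It affects some labs and spares others, so the deciding check is a local count of oil-free vesicles that retain dye. Your normal output is exactly that count, and it far exceeds your needs. Moving to 0.1% would solve nothing for you and could leave persistent oil caps.

I would organize each session as follows:

1. Prepare the usual solutions, and keep the flow rates and poloxamer delivery unchanged.
2. Transfer the vesicles as you normally do, and take your routine count.
3. Select filled vesicles without caps, so that attached oil does not distort the rim signal.
4. Image a protein-free portion to establish background in the annexin channel.
5. Add annexin in osmotically matched binding solution, and measure rim intensity at fixed microscope settings.

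Schedule one standard production run for each imaging session.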